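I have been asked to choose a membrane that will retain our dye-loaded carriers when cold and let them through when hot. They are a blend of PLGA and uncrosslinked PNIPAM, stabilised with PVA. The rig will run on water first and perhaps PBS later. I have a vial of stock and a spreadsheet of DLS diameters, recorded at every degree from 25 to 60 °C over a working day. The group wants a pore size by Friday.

The pore size has to fall between the cold and hot diameters, so I first need to know which hot diameter applies. Without crosslinks, it depends on how quickly the particles pass through the transition near 32–35 °C. That spreadsheet describes very slow heating, which can leave almost unchanged a particle that a jump would roughly halve. Its long holds do not reassure me, because the difference persists in water.

I will keep one concentration throughout, since free PNIPAM makes bigger globules when concentrated. At 25 °C I will take five readings about 10 seconds apart and inspect the volume distribution for free polymer around 10–25 nm. Then I will go straight to 60 °C at 10 °C/min or more, logging what the liquid really achieves. After about 30 seconds, or longer if the water sample drifts, I will take five more. I will cool to 25 °C, check that the starting distribution returns, and complete three to five cycles.

The switching temperature needs its own run, with 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Its effective rate is each step divided by the time spent ramping, holding and reading. I expect a larger final diameter. If I get one, I will run continuous ramps from 0.1 °C/min to our maximum, resetting at 25 °C each time, and fit the hot diameter as d = a − b·log₁₀(rate). That relation has thin support across formulations, so I will check the fit before reading off the size at the rig's heating rate.

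PBS needs prompt readings beside a water control. Hot aggregates could grow for hours, block the membrane and survive cooling.

My recommendation will give both diameters and the reduction, 100 × (1 − hot/cold), with the rate, distribution weighting, medium and time since heating. First I must ask how fast the rig heats.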